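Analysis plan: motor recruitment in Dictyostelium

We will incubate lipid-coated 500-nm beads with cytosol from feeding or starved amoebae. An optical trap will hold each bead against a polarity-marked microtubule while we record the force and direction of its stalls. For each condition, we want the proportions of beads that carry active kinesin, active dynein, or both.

The unit of observation will be the placement. Only motors on a small patch of the bead can reach the microtubule, so consecutive stalls probably reuse the same team. Classifying beads from one placement could greatly undercount those with both motors, despite the lipid coat.

After allowing about 45 seconds for activity and recording several stalls, we will raise the bead clear of the microtubule and coverslip. We will switch off the trap briefly, watch the bead while it tumbles, recapture it, and test it on the same microtubule. Clear stalls in each direction will earn the label "both".

Within each condition, the plus-directed share of one-way first placements will provide an initial estimate of p, the chance that a bead with both motors pulls plus-ward. Beads that never reverse will be tested for n active placements, until pⁿ + (1−p)ⁿ falls below 0.05. This requires six placements at p = 0.5, assuming independent placements and similar beads.

Bead diameter will stay fixed. Because the supporting evidence comes from brain motors, we will measure reversal rates in both amoeba extracts.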